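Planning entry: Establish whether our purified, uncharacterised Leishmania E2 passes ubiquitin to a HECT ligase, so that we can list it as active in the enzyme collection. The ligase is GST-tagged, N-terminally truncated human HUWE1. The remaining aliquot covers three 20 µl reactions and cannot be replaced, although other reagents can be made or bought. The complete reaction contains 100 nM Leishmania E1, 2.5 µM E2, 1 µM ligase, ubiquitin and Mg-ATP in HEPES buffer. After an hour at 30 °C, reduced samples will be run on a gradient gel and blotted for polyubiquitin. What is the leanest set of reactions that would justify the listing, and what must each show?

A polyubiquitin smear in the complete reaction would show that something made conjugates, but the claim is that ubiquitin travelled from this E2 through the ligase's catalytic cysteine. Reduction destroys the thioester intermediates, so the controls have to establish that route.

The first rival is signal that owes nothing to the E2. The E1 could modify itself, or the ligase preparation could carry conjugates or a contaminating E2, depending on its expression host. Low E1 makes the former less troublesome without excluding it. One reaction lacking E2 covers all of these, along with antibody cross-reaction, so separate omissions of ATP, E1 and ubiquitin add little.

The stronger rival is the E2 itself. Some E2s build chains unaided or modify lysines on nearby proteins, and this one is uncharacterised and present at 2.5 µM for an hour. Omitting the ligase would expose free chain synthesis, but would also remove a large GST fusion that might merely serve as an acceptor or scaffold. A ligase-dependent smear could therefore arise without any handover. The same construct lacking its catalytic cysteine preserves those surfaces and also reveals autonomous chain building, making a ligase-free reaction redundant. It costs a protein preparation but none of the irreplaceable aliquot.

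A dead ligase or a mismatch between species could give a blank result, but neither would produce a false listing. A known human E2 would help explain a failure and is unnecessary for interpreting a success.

The ligase is also N-terminally truncated, so its normal restraints may be missing. Could an added protein switch it on without delivering any ubiquitin? Neither control so far would tell, because both would be blank whether the E2 acted as a carrier or only as a binding partner. Separating those roles requires an E2 that is present but cannot be charged, which means replacing its catalytic cysteine with alanine. Serine could still accept ubiquitin.

Logic identifies that gap but cannot say whether it matters here. The warning is empirical and rests on little evidence: truncated HUWE1 can make polyubiquitin with a noncatalytic E2 variant while the no-E2 lane stays clean, for reasons still unknown. The dead E2 should therefore replace the omission, since it also reveals background from the other reagents.

Run three reactions on one blot: complete, with an equal concentration of folded cysteine-to-alanine E2 substituted, and with the inactive ligase substituted. List the E2 only if the first gives clear polyubiquitin and both controls give little or none. A smear with dead E2 would leave transfer unproven.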